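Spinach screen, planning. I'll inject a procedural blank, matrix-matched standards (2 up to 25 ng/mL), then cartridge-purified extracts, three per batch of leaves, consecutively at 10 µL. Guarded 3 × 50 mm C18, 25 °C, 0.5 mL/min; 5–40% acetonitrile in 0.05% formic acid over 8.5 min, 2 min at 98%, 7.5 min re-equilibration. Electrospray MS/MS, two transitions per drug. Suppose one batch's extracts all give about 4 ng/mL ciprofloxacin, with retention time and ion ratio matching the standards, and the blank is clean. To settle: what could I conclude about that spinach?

Let's imagine we report ciprofloxacin and the spinach turns out to have none. Where could it have come from without showing in the blank? Our blank runs before the standards, so it cannot see carryover from the 25 ng/mL standard. Fluoroquinolones can stick to metal surfaces and silanols, and carried-over drug would have exactly the right retention time and ion ratio.

Now we size that up. Getting 4 ng/mL from 25 requires 16% carryover, whereas a working system typically gives roughly 1% or less, or at most about 0.25 ng/mL here. Ciprofloxacin should elute within our gradient, and a strong wash follows. Carryover also fades: even at 16%, three consecutive extracts would read about 4, 0.6 and 0.1 ng/mL. Ours all read about 4, so this explanation fails on both size and pattern. A solvent injection after the top standard would document that cheaply.

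Working further back, we reach the handling of the leaves. A contaminated grinder or drying tray could affect all three extracts while bypassing a reagent-only blank. That needs a source, such as spiked material processed on the same equipment, and nothing here suggests one. A natural spinach component is also unlikely to match the retention time, both transitions and their ratio.

We can therefore conclude that the sampled spinach contains ciprofloxacin, at about 4 ng/mL in the final extract, which is within our calibrated range. To express that per gram, we multiply by the extract volume and divide by the leaf mass, allowing for any dilution and stating the weight basis and any recovery correction. The result does not identify the source, since ciprofloxacin can be taken up directly or formed from enrofloxacin.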